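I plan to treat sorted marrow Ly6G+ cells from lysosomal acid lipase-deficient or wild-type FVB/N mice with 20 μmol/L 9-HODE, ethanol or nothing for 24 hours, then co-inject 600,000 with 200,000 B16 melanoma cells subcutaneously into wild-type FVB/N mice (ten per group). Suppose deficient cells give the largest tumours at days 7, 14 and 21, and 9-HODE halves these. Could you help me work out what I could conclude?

Co-injection tests how myeloid cells help a tumour establish, whether by stimulating it directly or by suppressing host immunity. Lysosomal acid lipase releases fatty acids that supply ligands for PPARγ, and 9-HODE is one such ligand. Because you treat the Ly6G+ cells before injection, the drug acts on them, assuming the usual wash.

B16 comes from C57BL/6 mice, so FVB/N hosts will tend to reject it. Could that produce the halving? Every group receives the same mismatched tumour, and the Ly6G+ cells all match the host strain. Rejection may limit tumour size throughout, but it can only differ systematically between groups through what those cells do, which is the activity you are measuring. That activity may include holding off rejection.

You could therefore conclude that lipase-deficient Ly6G+ cells promote B16 growth in this allogeneic model more than wild-type cells do, and that 9-HODE pretreatment reduces this ability, taking ethanol-treated deficient cells as the comparator. This fits with inadequate PPARγ ligand supply contributing to their behaviour, although it does not establish the receptor's involvement.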